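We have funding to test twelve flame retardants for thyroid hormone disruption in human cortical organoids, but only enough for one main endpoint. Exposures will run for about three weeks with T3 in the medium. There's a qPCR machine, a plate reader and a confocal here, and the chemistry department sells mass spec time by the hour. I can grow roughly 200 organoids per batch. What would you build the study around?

I'd build it around T3 depletion from the medium, measured by ELISA on your plate reader. qPCR is tempting, but over three weeks both MCT8 and deiodinase inhibitors can raise T3-responsive transcripts, so their direction won't tell you what a compound blocks.

1. Pilot 20 nM T3 alone, with 100 µM silychristin (MCT8 inhibitor) and with 30 µM iopanoic acid (deiodinase inhibitor). Both should clearly reduce depletion in your line before you screen. Standard B27 contains T3, so use a T3-free supplement.
2. Test each compound at three concentrations, such as 0.1, 1 and 10 µM where solubility and viability allow. Four individually cultured, size-matched organoids per concentration uses 144.
3. Allocate sixteen to T3 plus vehicle, and eight each to no T3 and the two inhibitor controls. That leaves sixteen spare. Include organoid-free T3 wells with and without each compound.
4. Start at a fixed age, around day 40, and renew treatments every two days. Match DMSO across wells and randomise positions. Check size and LDH release, since tissue loss also reduces depletion.
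5. Collect medium 48 hours after the last complete change. Depletion is 1 − (T3 with organoids / T3 without).
6. Run three independent batches, comparing treatments with their own batch controls and treating batch as the unit of replication.
7. Retest hits, ideally in a second line. Stain for SOX2 and a neuronal marker, with and without T3, because three weeks of altered differentiation can resemble hormone disruption.

Spend a few mass spec hours measuring the compounds in fresh and spent medium. Many flame retardants stick to plastic, so an apparent negative may simply reflect low exposure. If chemistry has a validated method, also measure 3,3′-T2 and 3′-T1 for hits. An unchanged balance suggests transport inhibition, while a strong shift towards T2 suggests deiodinase inhibition.

Depletion can miss receptor antagonists, so freeze the organoids for later qPCR. If you mainly suspect receptor effects, make KLF9 and HR the endpoint instead, normalised to TBP and RPLP0, with half-maximal T3 (pilot 0.1 to 30 nM), at least threefold induction and NH-3 as the control. I'd save the confocal for the best two or three hits, as cell counting is too slow and variable for twelve compounds.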